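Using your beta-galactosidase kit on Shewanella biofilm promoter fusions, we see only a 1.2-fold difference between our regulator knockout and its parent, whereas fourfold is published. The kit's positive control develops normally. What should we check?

First check that your strains and growth conditions match the published ones. The normal positive control shows that the detection chemistry works, though it doesn't test cell lysis or whether your samples are in the linear range.

Compare the exact parent, including any polysaccharide or adhesin mutations used to reduce clumping, since these can change a regulator's effect. Check the promoter fragment and copy number too, because a multicopy fusion can titrate out a regulator. Then match medium, temperature, growth stage and especially aeration, as Shewanella biofilm regulation is sensitive to oxygen. If the paper used attached cells, planktonic cultures may show little difference.

Next, rule out saturation, which is the quickest thing to test. Run both lysates neat and diluted 1:5 and 1:25, reading at several times. If the ratio grows with dilution, use less lysate and calculate from initial rates. Include a promoterless strain and a no-substrate well for each lysate, since background from debris or cytochromes can also compress the ratio. With ONPG, clear the samples by centrifugation and keep A420 below about 1.

If either strain clumps or sticks to the tube, OD600 will misrepresent biomass and lysis may be uneven. Harvest whole cultures, including wall growth, and normalize to protein using an assay compatible with the lysis buffer. Compare kit lysis with brief sonication on ice, and switch if sonication releases appreciably more activity. Also confirm the knockout by PCR and sequence the fusion in both strains.

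For the next run, grow three fresh colonies of each strain under the published conditions and sample in mid-exponential, late exponential and stationary phase. If the difference stays near 1.2-fold, measure the native transcript by RT-qPCR. A fourfold change there points to the fusion, while a flat result points to the strains or conditions. In that case, request the authors' strain pair and run it alongside yours.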